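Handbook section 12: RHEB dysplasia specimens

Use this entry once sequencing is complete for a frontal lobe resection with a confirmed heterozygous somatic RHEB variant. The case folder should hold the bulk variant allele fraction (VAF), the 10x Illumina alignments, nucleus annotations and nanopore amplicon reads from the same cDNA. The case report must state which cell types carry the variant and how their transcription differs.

1. Build a strict set of variant-spanning long reads whose barcode and UMI both occur among Illumina RHEB molecules in retained nuclei. This independently supports each molecule, whereas barcode matching alone can greatly overcall mutants, even after consensus.

2. Keep a barcode-only permissive set too, because Illumina misses real molecules. Genotype each set from quality-weighted UMI consensuses.

3. Check both mutant fractions against 2 × VAF × mean(1 − 0.5^n), with n molecules per genotyped nucleus. A severalfold excess points to artifacts, so increase read and UMI support and repeat. No universal cutoff is established.

4. Name carrier types from strict calls only, since permissive errors can implicate the wrong lineage. Record poorly covered types as unresolved.

5. Send the case for DNA genotyping, ideally of single nuclei, before deleting strict mutant microglia. Laboratories differ on whether these cells can be carriers.

6. Compare mutant with reference-only expression within carrier types using permissive calls for their greater numbers. Both groups contain mislabeled nuclei, so confirm the direction of each effect with strict calls.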